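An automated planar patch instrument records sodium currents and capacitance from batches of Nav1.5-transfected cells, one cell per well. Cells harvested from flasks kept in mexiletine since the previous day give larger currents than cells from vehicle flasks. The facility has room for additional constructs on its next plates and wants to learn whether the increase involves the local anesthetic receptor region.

Each well reports a peak density J = n × p × i × (1 − b), where n is surface channel number per unit capacitance, p is peak open probability, i is unitary current, and b is the blocked fraction.

Washout brings b toward zero. Holding near −140 mV, with full availability confirmed for every construct, removes differences in resting inactivation. Using about 15 mM external sodium keeps currents small enough to clamp. If gating and conductance are otherwise unchanged, R = mean J(drug)/mean J(vehicle) approximates n(drug)/n(vehicle).

The customary mutant, F1760A, is chosen for its effect on b, which has dropped out of this ratio. A drug acting on n may bind another conformation during trafficking and rely on another residue. Indeed, mexiletine's enhancement persists in F1760A and vanishes in Y1767A. A plate carrying only the customary mutant could therefore make the whole region look irrelevant. The procedure follows from this.

1. Give the spare wells to Y1767A first and F1760A second. For a different compound, choose residues after inspecting side-chain orientations in several structures, local model quality, fenestrations and the uncharged drug.
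2. Divide each transfected batch, including wild type, between vehicle and 100 µM mexiletine for 24 hours, then wash. In serum, multiply total concentration by the unbound fraction to obtain free exposure.
3. Record under the conditions above, confirming that wild type still responds after harvesting.
4. Calculate R, expecting it to exceed one except in Y1767A. Test construct by treatment, with wells nested within transfections and replication based on pilot variance.
5. Examine n independently with membrane staining, and test whether brefeldin A prevents the rise.

A mutation that disturbs folding or gating could also flatten R, so this supports a binding requirement without establishing it. The residue assignment rests on sparse evidence, which you can check by adding concentrations and comparing the untreated constructs' gating.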